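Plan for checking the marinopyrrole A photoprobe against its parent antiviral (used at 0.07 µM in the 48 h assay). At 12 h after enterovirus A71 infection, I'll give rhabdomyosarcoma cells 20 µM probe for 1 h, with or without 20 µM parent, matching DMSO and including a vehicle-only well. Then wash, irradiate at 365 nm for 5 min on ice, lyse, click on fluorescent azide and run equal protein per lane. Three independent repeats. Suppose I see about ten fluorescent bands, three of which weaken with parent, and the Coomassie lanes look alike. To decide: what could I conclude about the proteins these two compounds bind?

Each band's fluorescence reflects how much of that protein is present and how much probe crosslinked to it. One alternative to competition is that 40 µM total compound injures cells more than 20 µM does. To explain your result, though, one hour's injury would have to deplete three proteins, or their labelling, while sparing the other seven. Washing removes detached cells, equal loading compensates for their loss, and leakage or poorer probe uptake should dim bands broadly. Coomassie only reports abundant proteins, but together with the steady fluorescent bands it makes toxicity unlikely.

Concentration limits how far you can take this. At nearly 300 times the antiviral dose, you can label weak binders irrelevant to activity. Equimolar parent of similar affinity would also reduce labelling by only about half at best, so modest weakening is expected, and unchanged bands aren't necessarily nonspecific.

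Provided the bands are absent from the vehicle lane, you could conclude that the probe labels about ten protein species and that parent competes for three, making those likely shared binders in infected cells at 20 µM. That supports the probe retaining some of the parent's binding. Their identities, host or viral origin, and relevance at 0.07 µM would need enrichment, mass spectrometry and a parent titration.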